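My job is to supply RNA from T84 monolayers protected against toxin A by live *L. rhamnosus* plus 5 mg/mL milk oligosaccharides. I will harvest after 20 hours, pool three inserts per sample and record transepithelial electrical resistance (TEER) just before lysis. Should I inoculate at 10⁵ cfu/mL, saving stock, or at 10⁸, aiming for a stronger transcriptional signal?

The second option assumes that adding more of a growing thing gives more effect by morning. But small and large populations can converge overnight, and a large one may gain nothing from being fed.

That may partly explain why this combination stops protecting above 10⁷ cfu/mL. At 10⁸ I would probably sequence damaged cells and label their transcripts a protective response.

So I'll start near 10⁵, and check it before collecting RNA. I'll run tenfold steps from 10³ to 10⁸ under toxin, with and without oligosaccharides, alongside oligosaccharides alone. The harvest dose will be the one where joint protection most exceeds the separate effects summed, confirmed in a second run. I won't reject wells for reaching pH 5, which protective cultures do, or approve a dose on toxin-free TEER, which misses overdosing.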